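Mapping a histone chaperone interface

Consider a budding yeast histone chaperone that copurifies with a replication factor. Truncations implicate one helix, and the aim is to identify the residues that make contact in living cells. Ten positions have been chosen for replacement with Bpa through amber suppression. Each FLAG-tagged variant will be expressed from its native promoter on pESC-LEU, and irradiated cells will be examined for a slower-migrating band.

The vector must be repaired before the mutants are made. A leucine tRNA gene, beginning 463 nucleotides upstream of the LEU2 start codon, reportedly impairs Bpa incorporation severely, so true contacts could appear negative. After checking that HpaI and SfoI cut nowhere else, excise the segment between their sites in this gene and religate the blunt ends. Verify the junction and growth without leucine, then derive all ten variants from that plasmid. Other LEU2 vectors deserve the same inspection. Because the evidence is only qualitative, compare one mutant on both backbones to measure the benefit.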